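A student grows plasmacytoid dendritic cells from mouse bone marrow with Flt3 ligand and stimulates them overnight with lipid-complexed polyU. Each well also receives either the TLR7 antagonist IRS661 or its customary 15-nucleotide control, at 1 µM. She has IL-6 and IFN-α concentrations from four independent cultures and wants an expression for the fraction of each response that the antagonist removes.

The usual calculation divides the antagonist response by the control response, which wrongly takes the control's inactivity for granted.

Subtract the unstimulated vehicle baseline throughout. Let V be the polyU response with vehicle, f the fraction blocked, and s the control's contribution. Antagonist wells give A = V(1 − f), and control wells give C = V + s. Therefore:

1 − A/C = 1 − (1 − f)V/(V + s).

For partial blockade, this equals f only when s is zero. Stimulation inflates the estimate, and inhibition shrinks it.

Limited evidence indicates that this 15-mer can induce both cytokines alone and boost polyU-driven IL-6 while barely moving polyU-driven IFN-α. Its contribution must therefore be checked separately for each readout and condition.

She should substitute an equimolar IRS661 scramble with matching length, composition and backbone, lacking the inhibitory motif, CpGs and guanine runs. She then crosses vehicle, scramble and antagonist with medium, lipid alone and complexed polyU. For both cytokines, the scramble must stay at baseline without polyU and give C/V close to one with it. Then 1 − A/C agrees with 1 − A/V.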